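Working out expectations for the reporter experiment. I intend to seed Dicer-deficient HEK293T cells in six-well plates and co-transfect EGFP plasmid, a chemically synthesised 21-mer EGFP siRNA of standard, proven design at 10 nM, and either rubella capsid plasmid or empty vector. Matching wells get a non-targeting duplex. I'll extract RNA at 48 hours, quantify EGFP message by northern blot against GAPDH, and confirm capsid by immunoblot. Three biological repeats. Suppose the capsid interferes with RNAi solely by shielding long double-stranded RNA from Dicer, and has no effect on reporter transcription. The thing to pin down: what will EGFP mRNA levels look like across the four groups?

Your northern reports the amount of intact EGFP message, which reflects plasmid delivery, transcription and decay. You have stipulated that capsid leaves transcription alone, so what matters is whether the siRNA can drive decay in these cells and whether capsid can intervene. A synthetic 21-mer already resembles a Dicer product, and there is no long double-stranded precursor for capsid to shield.

Losing Dicer could hide the knockdown if Dicer were also essential for loading the duplex into RISC. In mammalian cells, however, Ago2 can load synthetic duplexes without it. Any modest loss of efficiency would affect the capsid and vector wells alike, and a proven siRNA at 10 nM should still work well.

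The band could also fall without any RNAi, through transfection toxicity, an innate response to the duplex or competition with the plasmid for delivery. To mislead you, such an effect would have to be large, spare GAPDH and be peculiar to the EGFP duplex. That is unlikely with a standard 21-mer at this dose in HEK293T cells, which respond weakly to short duplexes. Your non-targeting wells share the same transfection burden, so if RISC were doing nothing, the targeting and non-targeting lanes would look much the same.

Expect strong, similar EGFP bands in the two non-targeting groups, with or without capsid. Both EGFP siRNA groups should be reduced to a similar extent, as a rough estimate to 10 to 30% of their matched controls after GAPDH normalisation. Capsid will give no rescue, even with good expression on the immunoblot. That result fits your proposed mechanism, but a capsid with no suppressor activity would give it too. To test shielding itself, you would need a Dicer-dependent trigger, such as long double-stranded RNA, in cells that can process it.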